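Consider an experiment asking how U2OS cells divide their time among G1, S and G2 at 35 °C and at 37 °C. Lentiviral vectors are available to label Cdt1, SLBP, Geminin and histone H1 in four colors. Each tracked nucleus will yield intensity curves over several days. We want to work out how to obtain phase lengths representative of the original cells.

Delete H1-Maroon1 from its vector before any virus is packaged. The reason follows from what generates the curves.

Cells make and destroy three of the reporters on schedule. Geminin is low in G1, intermediate in S and highest in G2. Cdt1 marks G1, and SLBP drops as mitosis approaches. Together they locate the interphase boundaries. The histone stays visible throughout, so it contributes no such boundary.

Next, write observed duration = native duration + delay caused by labeling. Stable lentiviral H1-Maroon1 can compromise U2OS proliferation, making the last term potentially positive. Averaging more nuclei cannot remove it, and it need not cancel between temperatures. Keeping all four colors thus risks bias without improving staging. Use separate drug resistances to select the remaining reporters.

Finally, a cell that stops before S can keep accumulating Cdt1 and SLBP while Geminin stays low. Exceptional brightness in both therefore often signals quiescence or senescence. Sort G1 cells from the moderate range instead.

The delay is poorly characterized and its mechanism is unproven. Check for residual slowing by growing labeled and parental cells at both temperatures.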